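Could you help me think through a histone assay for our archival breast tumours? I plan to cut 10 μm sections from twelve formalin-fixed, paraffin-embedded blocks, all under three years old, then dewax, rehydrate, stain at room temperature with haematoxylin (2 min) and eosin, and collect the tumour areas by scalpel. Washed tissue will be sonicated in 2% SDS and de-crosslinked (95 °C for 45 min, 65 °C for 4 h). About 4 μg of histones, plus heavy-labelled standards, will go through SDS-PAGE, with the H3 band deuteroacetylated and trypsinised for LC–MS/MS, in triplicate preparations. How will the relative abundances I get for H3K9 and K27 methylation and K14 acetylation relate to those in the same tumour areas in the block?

I picture an H3 molecule in the block, cross-linked to its neighbours and surrounded by wax. The enzymes that wrote and erased its marks were inactivated by fixation, so rehydration and the wait for the scalpel cannot restart turnover. Any changes from ischaemia, fixation or storage are already part of the block I am comparing against.

Next it meets the stains, and I wonder whether they alter it. The aluminium-haematein complex binds mainly to nearby DNA, while eosin associates electrostatically with basic side chains. To distort the ratios, they would have to remove marks or selectively hide a sizeable share of one modified form. A few minutes at room temperature will not cleave methyl-lysine or hydrolyse acetyl-lysine, and washing, hot SDS and electrophoresis separate the dyes from H3 before trypsin arrives. I would expect little effect.

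Then come the hours of heating. The methyl and acetyl groups survive, while many formaldehyde adducts reverse. Some molecules remain cross-linked or formylated, which could bias recovery because unmodified lysines are more reactive. However, H3 can be trapped through many residues, so its loss should depend only weakly on the state of K9, K14 or K27. The heavy standards cannot correct that loss, but in blocks this young I expect it mainly to reduce yield.

In the gel, free and monomethylated lysines receive deuteroacetyl groups, each 3 Da heavier than a native acetyl, so genuine K14 acetylation stays distinguishable. Trypsin then cuts after arginine, releasing peptides 9–17 and 27–40 alongside their heavy counterparts.

I therefore expect your relative abundances of K9 and K27 methylation and K14 acetylation to closely match those in the same areas of the block, with differences between tumours preserved. Each value will be an average over all the nuclei collected, including any stromal and immune cells.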